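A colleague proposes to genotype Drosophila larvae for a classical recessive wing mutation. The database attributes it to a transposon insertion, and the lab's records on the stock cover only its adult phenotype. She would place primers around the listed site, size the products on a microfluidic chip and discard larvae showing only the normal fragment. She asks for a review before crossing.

Test the primers first on visibly mutant adults, known heterozygotes, wild type and a blank. In the ebony e^1 stocks Bloomington #1658 and #8443, PCR across an annotated insertion returns roughly the normal size, though labs differ on this. That needn't apply to her allele, but if it does, she would discard her mutants. Ebony workers can substitute e^11, whose product is about 500 bp shorter. If her controls look alike, she should try other primers or a linked polymorphism and retest. Approve the cross once the three genotypes separate.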